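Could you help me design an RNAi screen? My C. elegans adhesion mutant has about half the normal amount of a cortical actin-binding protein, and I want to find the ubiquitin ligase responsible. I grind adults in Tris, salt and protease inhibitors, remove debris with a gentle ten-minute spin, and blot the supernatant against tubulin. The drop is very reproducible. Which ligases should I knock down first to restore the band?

Most people would start with a shortlist of ligases, but first establish that any protein is missing. Without detergent, even a gentle spin can pellet much of a cortical protein, and the share can depend on genotype. That alone can halve your band, however often you repeat the blot or normalize to tubulin.

1. Measure the total. For each strain, boil about 100 adults in 60 µl of SDS lysis and sample buffer, and load about 25 worms' worth without clearing.
2. Homogenize matched animals equally thoroughly, save some input, and spin as usual.
3. Resuspend each pellet to its supernatant's volume, boil both in sample buffer, and load equal volumes.
4. Check that the pellet and supernatant signals, P and S, add up to the equivalent input. Calculate the pelleted share, p = P/(P + S), in independent preparations.

If the total falls, investigate transcription and degradation, and score any screen on uncleared lysate. If the total holds while p rises, the protein has redistributed. In that case, shelve the screen and image the protein against a membrane marker.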